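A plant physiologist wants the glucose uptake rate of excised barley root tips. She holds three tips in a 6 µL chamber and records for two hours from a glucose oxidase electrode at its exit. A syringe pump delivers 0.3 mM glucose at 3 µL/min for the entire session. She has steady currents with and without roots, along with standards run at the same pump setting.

The pump replaces one chamber volume every two minutes, and that determines which balance to write. An oxidase electrode detects the hydrogen peroxide made by its enzyme. In a few stagnant microliters, that product can build up until current no longer tracks glucose. Here it is continuously flushed out, just as it was for the standards, so direct calibration applies.

Current is therefore I = Ib + S·C, where Ib is background, S is the calibration slope, and C is glucose concentration. Rearranging gives C = (I − Ib)/S.

With flow Q, glucose enters at Q·Cin and leaves at Q·Cout. Let the roots consume it at rate U and the apparatus at a small rate L. At steady state, the chamber's contents are constant, so

Q·Cin = Q·Cout + U + L.

Without roots, Q·Cin = Q·Cblank + L. Taking L as unchanged and subtracting gives

U = Q·(Cblank − Cout) = Q·(Iblank − Iroots)/S.

With Q in µL/min, currents in nA, and S in nA/µM, U comes out in pmol/min. She divides by three to report uptake per root tip.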